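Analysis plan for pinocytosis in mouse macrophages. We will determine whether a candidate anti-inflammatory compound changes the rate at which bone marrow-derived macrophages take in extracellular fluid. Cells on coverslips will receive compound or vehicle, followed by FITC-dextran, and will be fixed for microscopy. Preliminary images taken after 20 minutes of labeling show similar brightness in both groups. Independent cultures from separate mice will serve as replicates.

The primary outcome will be fluorescence per cell after a 1-minute pulse of 2 mg/mL dextran, with coverslips timed individually. Cells can return fluid to the medium within minutes, so a compound that slows both entry and exit could leave the 20-minute signal unchanged.

We will add pulses of 3, 5 and 10 minutes, holding total compound exposure at 30 minutes including the pulse. To measure exit, we will load untreated cells for two hours, wash, and chase in compound or vehicle for 0, 1, 2, 3, 5 and 10 minutes. Fixed samples will receive 30 mM ammonium chloride so that acid quenching is not mistaken for loss.

The timing rests on limited evidence from a fly cell line. We will therefore check that early control uptake is linear, estimate k as the initial fractional loss per minute, and shorten the pulse if it exceeds 0.2/k.

An early deficit that fades in longer pulses, accompanied by slower efflux, will be reported as inhibition of both processes. Equal late signals alone will establish only unchanged accumulation.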